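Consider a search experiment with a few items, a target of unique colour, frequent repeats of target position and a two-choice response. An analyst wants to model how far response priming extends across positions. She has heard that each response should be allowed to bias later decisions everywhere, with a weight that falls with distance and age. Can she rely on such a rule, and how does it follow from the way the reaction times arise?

Use the graded rule, and fit it beside both of its limiting cases. Consecutive trials alone show virtually no response benefit once the target moves, which invites a strictly local model. That model misses the benefit that older responses give at other positions.

Priming is best captured as a head start in evidence accumulation, so assign position j a starting offset b(j), initially zero. Each response r, coded +1 or −1, adds a trace. Traces fade, which requires a retention factor λ, and transfer partly, which requires a weight w depending on distance d from that trial's target. One such update is

b(j) ← λb(j) + αrw, with w = exp(−d/σ).

Here α sets the step and σ its reach. Iterating includes the whole history. Infinite σ gives complete transfer, while σ approaching zero gives strict specificity.

In this task the graded rule fits considerably better than either limit. That is good evidence for partial transfer, though weaker evidence that distance governs it. The rule also predicts slightly too much transfer at lag one and too little afterwards.

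She should fit all three with identical colour and position priming rules, overlay their predictions on the benefits at lags 1 to 8, and select by AIC.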